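Images show boundaries without saying what made them, so stray material can be measured as structure. In fluorescent hydrogels, droplets of matrix become stranded within pores. Sizing software accepts their edges as pore walls, and even a central speck can halve the reported diameter. The edge is traced correctly but given the wrong identity.

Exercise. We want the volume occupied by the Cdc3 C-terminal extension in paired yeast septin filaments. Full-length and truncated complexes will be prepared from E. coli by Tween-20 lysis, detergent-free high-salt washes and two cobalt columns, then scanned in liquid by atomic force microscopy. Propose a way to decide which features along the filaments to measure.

Solution. Once again we must attach an identity to an edge, which may enclose more than we intend. The filament stands in for the gel, and adhering lipid for the droplet. Because this material sits outside the object, it would make our estimate too large, and no image mask could reliably subtract it.

Septins prepared this way bear periodic clusters that are probably bacterial lipid, although chemical proof is lacking. Selecting features absent from the truncation would capture the extension and its cargo alike. First, therefore, test chloroform and methanol extracts of each construct for phospholipid and detergent, against a buffer blank. Then watch for features that fuse or flatten into patches 4–5 nm thick. Measure features as protein only when sensitive assays are negative and their tip-corrected volumes stay near 1.2 nm³ per kDa.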